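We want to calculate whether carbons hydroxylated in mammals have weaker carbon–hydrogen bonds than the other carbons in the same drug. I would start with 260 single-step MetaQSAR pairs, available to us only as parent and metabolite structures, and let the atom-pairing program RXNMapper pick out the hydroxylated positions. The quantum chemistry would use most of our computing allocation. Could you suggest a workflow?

Settle the positions first, because a wrong label puts a bond energy in the wrong group. Across MetaQSAR reactions, RXNMapper labels agree exactly with experts about half the time, against two thirds for LocalMapper or maximum common substructure alignment. AutoSOM, which overlays that shared substructure and applies chemical rules, exceeds 90% across the database. Use it to standardise charges and tautomers, mark the carbon gaining oxygen, and include its symmetry equivalents. Otherwise, identical carbons land on opposite sides of your comparison. Then submit the calculations using those labels.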